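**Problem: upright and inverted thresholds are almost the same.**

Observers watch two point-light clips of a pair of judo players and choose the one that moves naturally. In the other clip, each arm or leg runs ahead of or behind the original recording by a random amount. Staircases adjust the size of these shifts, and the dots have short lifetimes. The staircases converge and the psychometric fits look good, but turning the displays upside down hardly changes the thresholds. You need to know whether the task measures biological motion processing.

**Likely cause.** Each limb is being shifted as a unit. A figure with intact limbs probably still looks human, so inversion degrades both alternatives similarly. Thresholds can then be equal even when observers perceive biological motion.

**Fix.** Desynchronize the joints inside each limb. Step 4 is the change that matters most.

1. For intact and scrambled figures alike, drop the head and randomly pick three limbs of three joints each.
2. Choose a segment of duration S, about 1.5 seconds, independently of the target segment.
3. Set scrambling strength k = (W − S)/S, where W is the window containing all shifted segments. Draw three offsets uniformly between −kS/2 and +kS/2, leaving enough recording at both ends.
4. Give each limb's three joints those three offsets, one each, reshuffling the order for every limb.
5. At time t, draw each joint at its recorded position for t plus its offset.
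6. Show half the trajectories at once, reassigning dots asynchronously after about 120 milliseconds to discourage tracking.
7. Run a separate staircase on k for each orientation, inverting both alternatives on inverted trials.
8. Fit 75 percent correct thresholds and divide each observer's inverted value by the upright one. Expect roughly two.

**Check.** Run a control in which each whole limb takes one of the three offsets, which matches the total perturbation. Its ratio should be near one, and inverted thresholds should be similar under both schemes. If the schemes still differ upside down, look for low-level cues or unmatched scrambling. Keep durations equal and avoid brief clips, since whole-limb judgments need over twice the viewing time.

**Limits.** Support for this contrast is narrow and concerns two-person fighting with short-lived dots. Pilot both schemes if you move to single figures, walking or continuously visible dots.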